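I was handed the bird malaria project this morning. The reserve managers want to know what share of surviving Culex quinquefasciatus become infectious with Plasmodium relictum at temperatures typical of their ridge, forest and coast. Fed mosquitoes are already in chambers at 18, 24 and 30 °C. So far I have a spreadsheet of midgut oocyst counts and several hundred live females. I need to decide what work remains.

Each count in my spreadsheet arises because parasites survived the blood meal and settled on the gut wall. To reach a bird, they must still mature, escape and invade the glands. My counts cannot reveal failures during those later steps.

Could that matter much? In laboratory Anopheles gambiae, falciparum infections nearly always progress from oocysts to glands at moderate temperatures, yet this falls away above 28 °C, and about six in seven fail at a constant 30 °C. That figure is tentative and concerns other species, so I need my own.

I'll write the infectious fraction as O × C × F(t): oocyst prevalence, times the chance an established infection ever reaches the glands, times the share of successful infections finished by day t. Each chamber gets its own C.

That means dissecting 10–60 females daily per chamber until gland prevalence flattens, then dividing the plateau by O. A low, flat curve in the coastal chamber would mean failed conversion. A low but rising ridge curve would mean delay, so I must save females for late dissections. I'll treat deaths separately.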